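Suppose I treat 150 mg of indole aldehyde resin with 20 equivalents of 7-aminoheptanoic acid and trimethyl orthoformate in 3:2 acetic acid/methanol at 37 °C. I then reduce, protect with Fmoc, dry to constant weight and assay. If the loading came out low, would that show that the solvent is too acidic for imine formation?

Best answer: Retained solvent is a common reason to distrust a low assay, but drying to constant weight covers that. Your test does, however, contain two possible culprits: the medium and a reactive dehydrant. An agent that captures water covalently might capture starting material as well, which would look just like an unfavourable medium. Orthoformate may consume amine or form the resin's acetal, so you could end up rejecting a solvent that works.

Whatever the true mechanism, unprotected ω-amino acids do load from this mixture, and about three times better with 3 Å molecular sieves than with orthoformate.

Dissolve yours in 7.5 mL of acetic acid, and shake it with the resin, 5 mL of anhydrous methanol and 5 g of sieves for 18 hours at 37 °C. Take the suspension off the sieves, then reduce with 30 equivalents of NaBH3CN, vented in a hood for hydrogen and HCN. Rinse out the sieve dust before protecting and assaying.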